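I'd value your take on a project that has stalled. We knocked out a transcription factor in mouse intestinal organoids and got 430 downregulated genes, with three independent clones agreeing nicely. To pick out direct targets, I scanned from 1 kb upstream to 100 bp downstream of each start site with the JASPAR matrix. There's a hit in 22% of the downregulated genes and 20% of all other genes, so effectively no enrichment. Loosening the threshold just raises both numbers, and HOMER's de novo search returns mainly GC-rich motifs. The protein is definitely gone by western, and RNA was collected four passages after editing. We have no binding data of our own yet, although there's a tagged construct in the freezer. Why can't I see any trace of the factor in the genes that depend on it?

Most likely you're searching the wrong DNA. Many intestinal factors act through distal enhancers, and your GC-rich motifs probably reflect CpG island promoters. Also, after four passages, many of the 430 will be indirect targets or markers of a depleted cell type.

First check the list for lineage markers. Then take public intestinal ATAC-seq peaks within 50 to 100 kb of your genes and rerun HOMER against GC-matched peaks near expressed, unchanged genes. Enrichment there would support the enhancer explanation.

For direct targets, put the tagged construct into the knockout, ideally inducibly at near-native levels. Do CUT&RUN with an untagged control, and RNA-seq about six hours after induction. Bound genes that recover quickly are your best candidates. If the peaks lack the JASPAR motif, suspect a poor matrix or recruitment through a partner.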